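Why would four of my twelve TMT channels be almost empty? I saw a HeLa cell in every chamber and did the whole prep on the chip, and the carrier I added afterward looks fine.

My best bet is that those four cells weren't labeled, because the tags either didn't reach the chambers or had hydrolyzed. A carrier added afterward shows that the LC-MS worked, but says nothing about the steps on the chip.

First map the four channels onto the chip. Neighbors or chambers sharing a line suggest fluidics, while the same tags failing across runs suggest reagents. Then consider these causes in order:

1. The tag never arrived. A bubble, stuck valve or incompletely primed line can displace a nanoliter dose. Run dye through the same sequence, and next time prime each tag to waste and watch each chamber fill.
2. The tag was inactive or the pH was too low. Label about 1 µg of standard digest with each suspect aliquot in a tube, expecting over 95% labeling. Replace failures with fresh aliquots in anhydrous acetonitrile. If the chip is PDMS, which loses neat acetonitrile quickly, dilute to 10% acetonitrile in buffer just before loading. On the chip, use 50 to 100 mM TEAB or HEPES at pH 8.5, and rinse acid or quencher out of shared lines.
3. The peptides weren't recovered. Check that dye empties from those chambers, then elute with several chamber volumes containing about 0.01% DDM to limit adsorption. In PDMS, hydroxylamine followed by formic acid can darken channels and form bubbles that might block recovery. If you see either on acidifying, quench with about 50 mM Tris at pH 8 for an hour instead.
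4. The cells were lost, or didn't lyse or digest. Seeing a cell at capture doesn't establish that it stayed, so image before and after lysis, and keep the chip humidified so that chambers don't dry during heating.

Before making another chip, look at the raw reporter ions and confirm that the search uses the right tag set and resolves the N and C channels. If the other eight are only just above noise, you may simply have low recovery throughout or too much carrier, which I'd keep to about 50 to 100 cell equivalents.

For the next run, move the suspect tags to different chambers and load about 200 pg of HeLa digest per chamber. Failures that follow the tag are chemistry, those that stay put are fluidics, and twelve good channels point to cell handling or digestion.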